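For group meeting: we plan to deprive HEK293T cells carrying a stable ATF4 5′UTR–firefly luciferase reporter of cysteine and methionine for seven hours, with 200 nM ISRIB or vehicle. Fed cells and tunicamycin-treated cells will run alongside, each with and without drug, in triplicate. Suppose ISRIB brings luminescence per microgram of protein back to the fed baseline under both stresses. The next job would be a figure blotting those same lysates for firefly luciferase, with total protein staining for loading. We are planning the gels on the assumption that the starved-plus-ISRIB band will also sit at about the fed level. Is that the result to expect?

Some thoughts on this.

The blot and the light measurement concern the same protein in the same lysates, so they should agree unless starvation plus ISRIB changes the light produced per luciferase molecule. Whether ISRIB also suppresses endogenous ATF4 is a separate matter that this figure doesn't depend on.

Starvation could alter cellular ATP or glutathione, but a standard lysate assay dilutes the cell contents and supplies ATP, luciferin and usually a reducing agent. That makes a metabolic dimming of the signal unlikely. Methionine shortage could lower translation generally, but that would reduce the band and the light together. It would affect your explanation for the return to baseline without making the two measurements disagree. The same goes for changes in reporter mRNA or protein turnover.

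The remaining possibility is inactive protein. ISRIB could encourage initiation while sulfur amino acids are scarce, causing stalling or errors. Stalled products, however, would mostly be degraded or run below the roughly 61 kDa band. To leave that band clearly elevated, starved cells would have to accumulate a substantial pool of full-length, soluble, inactive enzyme within seven hours, and nothing here gives me a good reason to expect that. Normalization is consistent too, since both readouts are referred to total protein.

So yes, I would expect the starved-plus-ISRIB band to sit at about the fed level, within the precision of a western, and I am fairly confident of that. Go ahead with the gels as planned.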